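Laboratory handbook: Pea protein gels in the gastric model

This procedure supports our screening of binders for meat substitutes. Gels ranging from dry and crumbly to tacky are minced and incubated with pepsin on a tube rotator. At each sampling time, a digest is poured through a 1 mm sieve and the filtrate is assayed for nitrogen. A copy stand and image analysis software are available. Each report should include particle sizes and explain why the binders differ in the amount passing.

1. Allocate two tubes per time point, so that imaging does not disturb the sieved sample.
2. Slide one digest into a shallow dish and photograph it immediately, undiluted and unstained. This step matters most. Tacky mince can stay clustered on the rotator, and the usual washed preparation hides the clusters that the sieve retains.
3. Tilt the dish to distinguish attached pieces from those merely touching.
4. Outline clusters whole, with watershed off, because splitting them understates their size. Use d = 2√(area/π) and report the area fraction in objects exceeding 1 mm.
5. Now add water, disperse and reimage. Divide the intact area-weighted median diameter by the dispersed one. Values above one, beyond replicate scatter, suggest clustering.
6. Sieve the second tube and photograph the residue before a brief, fixed rinse, since washing can push clusters through.
7. Calculate passage as 100 × blank-corrected filtrate nitrogen / initial gel nitrogen, for comparison with the intact images.

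The two-image comparison has not been validated. Pilot it alongside a crumbly gel to gauge chance overlap.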